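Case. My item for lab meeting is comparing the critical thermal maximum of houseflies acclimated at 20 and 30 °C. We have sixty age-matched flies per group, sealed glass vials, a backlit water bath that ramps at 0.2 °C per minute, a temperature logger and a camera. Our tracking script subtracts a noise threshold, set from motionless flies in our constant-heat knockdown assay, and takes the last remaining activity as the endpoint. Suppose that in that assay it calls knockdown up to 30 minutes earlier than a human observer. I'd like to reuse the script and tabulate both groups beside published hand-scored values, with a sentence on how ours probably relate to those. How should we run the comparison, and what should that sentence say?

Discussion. The tabulated value will be the temperature at the last movement exceeding a noise threshold. A hand-scored value usually marks loss of posture or righting, although some observers use final stillness. These events can separate, and their order may depend on how heat is applied.

The tempting conversion multiplies 30 minutes by 0.2 °C per minute and declares the script up to 6 °C low. That requires flies to fail in the same way in both assays. At constant heat, a fly can plausibly stand nearly still for a long time before falling, so the script calls it early. On a ramp, injury accelerates steeply with temperature, which should compress that quiet interval. From general insect physiology, ramped flies also tend to become frantic, collapse and then twitch. Those spasms could register after an observer has already called knockdown, erasing the offset or reversing its sign.

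Thermal lag is a weaker concern, since small vials should follow this slow ramp closely. Bath ripples or bubbles could exceed a threshold borrowed from another assay, but that would also delay the endpoint, giving no support to an upward correction. Acclimation might alter how long twitching lasts, so the error cannot be assumed to cancel between groups. The recordings themselves can expose both problems.

The 6 °C underestimate is very unlikely to transfer. Close agreement or a slightly higher automated value is the better prediction, with only moderate confidence in the sign.

The comparison should reuse the script, with both groups mixed in each run and no correction applied. About fifteen flies per group should be hand-scored from the same videos, blind to group and script output, using the published endpoint as closely as video allows. Until that paired difference is available, the sentence should read: "Our values mark the last detectable movement and are probably close to, or slightly above, hand-scored knockdown temperatures, because spasms can continue after collapse, although strain and ramp rate also affect the comparison."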